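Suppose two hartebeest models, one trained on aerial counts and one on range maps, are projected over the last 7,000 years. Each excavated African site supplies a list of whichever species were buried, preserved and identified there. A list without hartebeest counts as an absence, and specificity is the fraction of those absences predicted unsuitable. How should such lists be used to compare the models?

Most people would first discard short lists as unreliable. Let w be their fraction of absences, and let p and r be the shares of poor and rich absence sites predicted suitable. Specificity starts at 1 − wp − (1 − w)r. Filtering leaves 1 − r, a change of w(p − r), which is negative whenever r exceeds p.

For Holocene hartebeest, specificity does fall, as do AUC and the true skill statistic, while training-data differences persist. So freeze predictions, report unfiltered scores beside successive richness cutoffs, and judge whether one model leads throughout.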